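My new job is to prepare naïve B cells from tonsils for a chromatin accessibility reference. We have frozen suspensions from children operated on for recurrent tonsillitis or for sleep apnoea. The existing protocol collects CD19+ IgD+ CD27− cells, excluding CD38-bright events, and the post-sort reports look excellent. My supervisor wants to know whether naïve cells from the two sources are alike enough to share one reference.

Those reports only tell me that the sorter collected what it was told to. A memory cell with naïve-looking staining would pass twice. If repeated infection leaves more such cells, their chromatin could make the naïve populations seem different.

My priority is therefore to reserve cells from every child's fraction for receptor sequencing. I expect IgM/IgD and essentially no mutations. I'll count mutations in each sequence, because isotype misses unswitched memory, and a couple of substitutions means much less than a dozen. Then I'll compare the memory-like share between surgical groups. If it differs, I'll repeat the accessibility analysis with that share as a covariate.

I can't borrow a purity figure. In blood, computational CITE-seq gates can be nearly one-third memory, while fluorescence sorts look much purer. Nobody knows why, labs disagree, and tonsil may behave differently again.

Only if I find contamination will I pilot CD20-low/mid, CD24-low/mid, CD21-mid gating, checking yield in both groups. Its support is computational and comes from blood, and I could lose many cells while keeping the imbalance.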